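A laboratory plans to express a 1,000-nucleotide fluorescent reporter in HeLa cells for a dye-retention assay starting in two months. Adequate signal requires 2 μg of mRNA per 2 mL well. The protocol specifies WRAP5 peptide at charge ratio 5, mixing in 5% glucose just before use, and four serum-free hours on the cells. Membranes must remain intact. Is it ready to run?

The protocol fixes the interval between preparation and use without testing it. Wherever active components sit together, that interval helps decide what the sample is. Neutrophils in cattle blood, for example, begin dying within hours even when chilled.

That example encourages haste, but it cannot tell us which age suits a peptide mixture. Here the earliest state is the harsh one, probably because of excess free peptide. Expect roughly 20–40% of maximal lactate dehydrogenase (LDH) release, and dye leakage caused by the transfection itself.

The plan therefore needs a deliberate storage time. Particles kept assembled at 4 °C for 30–90 days cause very little release and still express well, although the evidence is limited. Formulate now, with 3 nmol of peptide per microgram, and reserve unmixed peptide and frozen mRNA. After a month, compare stored and fresh particles on one plate and one blot. Adopt the stored batch if toxicity is lower, ideally well below 20%, and expression is adequate.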